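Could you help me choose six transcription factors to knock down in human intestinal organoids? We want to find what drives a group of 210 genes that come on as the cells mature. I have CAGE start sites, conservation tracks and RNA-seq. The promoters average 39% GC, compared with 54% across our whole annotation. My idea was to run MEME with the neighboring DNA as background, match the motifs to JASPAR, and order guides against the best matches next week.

Hold the order until you have also searched against all human promoters. Your shortlist depends on which motifs get reported, and an AT-rich neighborhood background can conceal real AT-rich sites by making them seem expected. You could leave out homeodomain factors such as CDX2 for purely statistical reasons.

Start by collapsing recent duplicates. Work with the first 200 bases upstream, and extend to 500 afterwards. Train one model on a few kilobases surrounding your start sites and another on the whole promoter annotation. Run MEME under each, changing nothing else, and run Weeder as well. Take the union of the results, since either background can miss something. This matters more than any later adjustment.

Next, hide the dominant motif, hide the same length in your controls, and repeat discovery. Scan the promoters with all your candidates and the JASPAR matrices. Accept a looser threshold only when it builds the peak near the start site without adding many faraway hits.

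Now weed out compositional artifacts with three tests, each adjusted for how many motifs you examined. Shuffle the sequences 10,000 times, preserving dinucleotides, and record observed sites divided by the shuffled average, with p being the proportion of shuffles giving at least as many. Compare the k sites near the start with the m in an adjoining upstream window of the same size, by a one-sided binomial test on k + m trials at probability 0.5. Then ask, by a one-sided rank-sum test, whether conservation scores are higher within sites than elsewhere in the promoters.

Give your six places first to factors that are expressed in the organoids and match motifs clearing all three tests. Look at site positions before excluding a near miss, because tight clustering or a GC gradient can upset the window test. This strategy rests on experience with a single gene family, so see whether it finds sites already established in your genes. Rare or degenerate sites may still elude it.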